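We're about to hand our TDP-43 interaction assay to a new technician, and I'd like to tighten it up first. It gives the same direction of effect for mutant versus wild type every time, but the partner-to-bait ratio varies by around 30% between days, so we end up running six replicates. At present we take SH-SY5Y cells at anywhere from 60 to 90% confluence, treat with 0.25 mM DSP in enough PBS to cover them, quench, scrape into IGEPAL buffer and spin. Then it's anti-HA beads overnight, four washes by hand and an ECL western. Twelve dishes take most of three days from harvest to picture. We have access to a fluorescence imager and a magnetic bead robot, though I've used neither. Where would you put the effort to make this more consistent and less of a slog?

I'd put the effort into fluorescent detection and standardised crosslinking first, then use the robot to cut the labour. A consistent direction of effect suggests the assay is basically sound.

1. Switch to the fluorescence imager, since ECL easily saturates on the bait and distorts ratios. Use low-fluorescence PVDF, primaries from different species, and 680 and 800 nm secondaries if supported. Run a twofold dilution series to find the linear range. Tagged TDP-43 runs near IgG heavy chain, so use a directly labelled anti-HA if that interferes.
2. Fix cell number and DSP volume, because both change the dose per cell. Seed counted cells to reach 75 to 80% confluence on a set day. Wash twice, then use 5 mL of DSP solution per 10 cm dish, freshly diluted from powder dissolved in dry DMSO. Keep 0.25 mM if it passes the pellet check below. Fix the time and temperature, say 30 minutes at room temperature, and quench with 20 mM Tris for 15 minutes, staggering dishes to keep timings equal.
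3. Standardise lysis volume, spin and protein input. Compare pellet and supernatant once on a reducing gel for both genotypes, with and without DSP. TDP-43 solubility shifts with mutation and stress, and even 0.25 mM DSP might tie a self-associating RNA-binding protein into networks that spin out. If DSP increases the loss, titrate from 0.5 to 100 µM, since you may need 10 µM or less. Take the highest dose that doesn't shift bait or partner into the pellet, and confirm that partner recovery still beats no DSP. If much is lost regardless, add a fixed brief sonication.
4. Move to magnetic anti-HA beads on the robot, starting with 25 µL per sample and four two-minute washes. Compare two hours of cold binding with overnight on a split lysate. If they match, you can finish in two days.
5. Run wild type and mutant together on every gel, and analyse log ratios paired by day, so shared daily variation cancels.

Before handover, freeze single-use aliquots of one large crosslinked lysate and have the technician run it on three days. Agreement within about 10 to 15% is a reasonable target. If that is tight but fresh samples still scatter, look at culture and crosslinking. Keep an aliquot in every run, and use the new variance to judge whether three or four replicates will do.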